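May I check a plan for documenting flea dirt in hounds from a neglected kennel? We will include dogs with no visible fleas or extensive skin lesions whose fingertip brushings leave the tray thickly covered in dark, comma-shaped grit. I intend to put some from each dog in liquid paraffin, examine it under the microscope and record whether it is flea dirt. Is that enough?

Yes, use microscopy as planned. The choice of test matters when brushings from outwardly flea-free dogs contain only a trace. Wet blotting paper then reads positive more often than a slide, and it is worth running before declaring a sample negative.

Your dogs qualify by leaving a tray thickly covered in suspect material. If that grit is flea dirt, the contamination is heavy, and either test suffices. This holds whether paper's extra positives in sparse samples come from overlooked dirt or from bloody crusts, since you will have plenty of particles to identify directly.

Brush each hound vigorously all over, using a clean tray for every animal. Remove the hair and keep any crusts out. Mount some grit in liquid paraffin under a 22 × 22 mm coverslip, scan at ×40 and look for the characteristic dark red, comma-shaped or round particles.

Once you see them, a paper test adds nothing and there is no reason to divide the sample. Record the hound as positive and move to the next.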